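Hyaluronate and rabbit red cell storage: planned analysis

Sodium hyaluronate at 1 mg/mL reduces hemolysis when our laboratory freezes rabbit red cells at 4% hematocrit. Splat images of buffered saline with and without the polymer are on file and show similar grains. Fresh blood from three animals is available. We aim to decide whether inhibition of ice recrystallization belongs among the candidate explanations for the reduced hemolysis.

Rejecting the mechanism from the filed images would treat inactivity in saline as inactivity in a red cell suspension. Hyaluronate can leave ice unchanged alone yet reduce grain size when red cells are present.

We will therefore split each animal's washed cells into portions with and without 1 mg/mL polymer, at 2%, 4% and 8% hematocrit. Saline and polymer-only samples will accompany every run. Drops of 6 μL will fall 1.5 m onto −78 °C slides and anneal at −8 °C for 20 minutes. G will denote the average of the ten largest grains per field.

Cell-dependent inhibition will be declared when G(polymer + cells)/G(cells) lies clearly beneath both one and G(polymer)/G(saline). We will test the polymer-by-cell interaction on log G and seek confirmation in sucrose sandwiches.

The 4% result is primary. Existing support is slim and comes from suspensions denser than those used for storage, so activity at 8% alone would not explain our protection. Activity at 4% will keep the mechanism as a candidate without proving that it reduces hemolysis.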